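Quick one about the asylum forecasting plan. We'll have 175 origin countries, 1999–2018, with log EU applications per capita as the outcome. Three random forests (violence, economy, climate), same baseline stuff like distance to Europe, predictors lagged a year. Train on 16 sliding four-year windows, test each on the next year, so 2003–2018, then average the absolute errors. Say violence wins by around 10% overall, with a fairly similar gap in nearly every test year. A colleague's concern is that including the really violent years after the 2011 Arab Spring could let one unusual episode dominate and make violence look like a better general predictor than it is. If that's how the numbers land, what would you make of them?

I'd read that as violence being the most useful of the three predictor sets for forecasting next year's applications. The models share the same baseline variables, countries and test years, and each is scored on a year it hasn't seen, so the comparison is like for like.

Your colleague's concern would matter if the average hid a few huge wins. For example, a 40% advantage in four years around the Syrian crisis and none in the other twelve would give roughly 10% overall. But you're describing a similar gap in nearly every year. Eight of the sixteen test years, 2003 to 2010, come before the Arab Spring upheavals, and their models were trained on still earlier data, so those events cannot have produced that half of the result. Drop every test year from 2011 onwards and you'd still have a lead of about 10%. Using absolute errors on a log outcome across 175 countries also limits how much a few enormous flows can weigh within any one year.

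I'd plot the three models' errors by test year alongside the overall average, since that answers the objection with numbers you'll already have. I'd also give the gap in log units, so people can see how much forecast accuracy the 10% buys. There's no reason to exclude the later years, which are just the sort of period you want a forecast to handle.

If the numbers land that way, the straightforward conclusion holds. Violence indicators give a modest, consistent advantage over economic or climate indicators in predicting EU asylum applications a year ahead, both before and after the Arab Spring.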